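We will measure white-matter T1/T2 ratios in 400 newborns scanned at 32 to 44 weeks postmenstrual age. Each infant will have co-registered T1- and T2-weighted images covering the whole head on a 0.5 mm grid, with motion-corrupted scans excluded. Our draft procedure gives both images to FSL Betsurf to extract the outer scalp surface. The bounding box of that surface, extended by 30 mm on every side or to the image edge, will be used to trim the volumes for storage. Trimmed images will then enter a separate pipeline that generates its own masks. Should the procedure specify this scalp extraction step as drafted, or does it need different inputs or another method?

What I need to protect is the white-matter signal in both images, so I want to see where any of it could be altered or lost. It arrives co-registered, with the whole head covered and the motion-corrupted scans gone. Betsurf, starting from the usual BET mesh and standard-space transform, reads intensity profiles and returns surfaces. The intensities that will form the ratio are untouched by this.

My first doubt is that Betsurf expects adult heads. A newborn has a thin skull, open fontanelles and reversed grey-white contrast, and at 32 weeks there is little scalp fat. The skull boundaries could well be confused, but I am keeping only the outer surface, where tissue meets air, and then only its six extreme coordinates. Local dents hardly matter, and a surface that leaks into padding merely costs storage.

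Next comes the trim, the only point where anything is thrown away. The margin is 30 mm, or 60 voxels, on a head roughly 80 to 130 mm across. Even if the surface collapsed onto the cortex, the box would still clear the scalp. To lose white matter, it would have to fall more than 30 mm short across an entire side of the brain, which is a gross failure well beyond the inaccuracy I expect. The smallest infants, where the fit should be worst, get proportionally the most room.

After that, the same box applied to both images preserves their alignment without interpolation, and stopping at the image edge removes nothing. The later pipeline makes its own masks, so an age-dependent scalp error has no real route into the ratio. A better surface would give me the same white-matter voxels.

I would specify the scalp extraction as drafted, with both images going to Betsurf and the 30 mm margin. I am confident it is accurate enough for this trimming.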